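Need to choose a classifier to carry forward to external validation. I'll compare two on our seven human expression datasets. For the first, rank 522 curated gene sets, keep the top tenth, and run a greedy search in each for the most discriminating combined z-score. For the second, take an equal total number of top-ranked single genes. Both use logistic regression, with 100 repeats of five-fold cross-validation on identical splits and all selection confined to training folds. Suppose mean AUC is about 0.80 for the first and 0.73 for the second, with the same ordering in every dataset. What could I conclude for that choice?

I'll start with what differs between the two arms besides pathway membership. They share patients, splits and gene count, and selection stays inside the training folds, so the greedy search gets no unfair look at the test samples. But the first compresses its genes into about 52 scores, while the second may fit a few hundred separate coefficients. Averaging reduces noise, and fewer coefficients reduce overfitting, especially if the regression is unpenalised.

Could that account for 0.07 of AUC without any help from biology? With typical expression cohort sizes, it could explain a good part, perhaps all. Random gene sets put through the same search would test that. Yet I'm choosing between two complete procedures, and a benefit from averaging still belongs to the procedure that does the averaging. It would change my explanation of the win without changing the winner.

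Next I ask whether the optimism of internal validation cancels. Both arms can exploit batch or cohort features shared by training and test folds, and they needn't do so equally. To reverse my choice, though, the pathway classifier would have to lose over 0.07 more than its rival on transfer. With the same ordering in seven datasets, and no evident reason for aggregated scores to be more fragile, that seems unlikely. The consistency across datasets is what persuades me, since the 100 repeats reuse the same patients.

I would carry the pathway classifier forward, concluding that it discriminates better than this single-gene procedure in these datasets. I'd refit it on the relevant development data and lock the genes, signs, scaling procedure and coefficients before seeing external outcomes. I'd allow for an external AUC below 0.80, and I wouldn't claim that curated biology caused the advantage, but that question needn't delay validation.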